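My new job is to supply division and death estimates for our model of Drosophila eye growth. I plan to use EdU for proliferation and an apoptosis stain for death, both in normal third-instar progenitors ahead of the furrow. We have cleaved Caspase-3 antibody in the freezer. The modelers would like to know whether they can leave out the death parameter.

What would justify a zero? Dark Caspase-3 images wouldn't, because that antibody can overlook baseline death while staining induced death perfectly well. The parameter matters, too, since reaper/hid/grim knockdown in progenitors yields bigger, less uniform eyes.

I need to try cleaved Dcp-1, which can bring out a band just ahead of the furrow. I can't assume we'll see it, as labs get different results and its apparent superiority rests on looking at images.

I'll put Cell Signaling Dcp-1 (Asp216, 1:200) and Caspase-3 (D175, 1:500) on separate sibling discs, both being rabbit, with induced-death controls. Then I'll measure the positive anterior fraction on maximum projections, locking the settings and threshold. My threshold must catch visible signal and respond to death induced there. For specificity, optix-GAL4 driving reaper/hid/grim RNAi should nearly eliminate the signal relative to the driver alone.

Turning that fraction into a rate will also require knowing how long dying cells stay labeled. If both stains are blank and the positive controls work, I'll try TUNEL. Meanwhile, I'll tell the modelers to keep the parameter.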